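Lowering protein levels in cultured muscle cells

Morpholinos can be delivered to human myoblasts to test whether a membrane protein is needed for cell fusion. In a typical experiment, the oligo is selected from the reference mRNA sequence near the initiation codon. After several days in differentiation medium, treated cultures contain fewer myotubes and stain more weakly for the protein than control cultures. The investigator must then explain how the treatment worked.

Weak staining cannot settle this, because an intended translation blocker may disrupt splicing. Align the oligo with the gene. Binding within an internal exon can exclude that exon, initiation codon included. Binding across a junction can cause intron retention with only about 12 uninterrupted base pairs, although this is sparsely documented. At the working concentration, perform RT-PCR between the surrounding exons and sequence any shortened or lengthened product. Accept retention only when the band resists DNase, depends on reverse transcription and is stronger than in control cultures.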